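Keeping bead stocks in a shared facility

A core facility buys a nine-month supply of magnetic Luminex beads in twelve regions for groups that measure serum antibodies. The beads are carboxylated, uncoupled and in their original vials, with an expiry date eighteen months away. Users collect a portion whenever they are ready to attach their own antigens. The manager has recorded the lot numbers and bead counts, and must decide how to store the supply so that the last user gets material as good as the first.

Refrigerate the vials in the dark, as the manufacturer directs. Months of refrigeration become a concern once beads carry antigen, because less stable proteins, especially biotinylated ones captured on avidin, can give rising or falling signals within weeks. Such batches are best frozen at −80°C in single-use aliquots straight after coupling. This facility's stock is uncoupled, so there is no attached protein to deteriorate, and nine months falls well within its shelf life. The manager should keep it at 2–8°C, resuspend it before dispensing and avoid freezing it.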